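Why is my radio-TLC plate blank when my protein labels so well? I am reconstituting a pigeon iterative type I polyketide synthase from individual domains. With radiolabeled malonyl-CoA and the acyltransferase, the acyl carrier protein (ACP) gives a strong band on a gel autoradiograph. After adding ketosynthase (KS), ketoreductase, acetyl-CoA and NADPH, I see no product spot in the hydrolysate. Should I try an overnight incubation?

**Best answer:** Run *E. coli* holo-ACP beside your pigeon ACP at the same holo concentration. Your band shows loading, but an excised carrier can load without ever supporting detectable condensation, even overnight. A type II carrier, which normally works untethered, sometimes restores product, though this is not established across synthases. Use radiolabeling to verify that both carriers load and that the KS is primed. A KS-dependent, cerulenin-sensitive spot in only the bacterial lane implicates your excised ACP. Should both lanes stay blank, question the KS fragment as well and try the intact enzyme.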